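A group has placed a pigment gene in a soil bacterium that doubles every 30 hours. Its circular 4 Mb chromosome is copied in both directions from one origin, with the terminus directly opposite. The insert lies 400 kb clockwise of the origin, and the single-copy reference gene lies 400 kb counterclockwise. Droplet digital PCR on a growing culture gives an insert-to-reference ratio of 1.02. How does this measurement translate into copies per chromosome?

Ordinarily one divides insert concentration by reference concentration, which misleads when one locus replicates earlier, even in slow growers. With replication time C and doubling time τ, a locus at fractional distance x from the origin is copied C(1 − x) before replication ends. Exponential growth makes its abundance proportional to 2^[(C/τ)(1 − x)]. Dividing, one insert reads 2^[(C/τ)(x_reference − x_insert)].

Here both loci have x = 0.2, so that factor equals 1 whatever C/τ is. Calculate λ = −ln(negative/total droplets) for each channel and divide as usual. The ratio of 1.02 supports one copy.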